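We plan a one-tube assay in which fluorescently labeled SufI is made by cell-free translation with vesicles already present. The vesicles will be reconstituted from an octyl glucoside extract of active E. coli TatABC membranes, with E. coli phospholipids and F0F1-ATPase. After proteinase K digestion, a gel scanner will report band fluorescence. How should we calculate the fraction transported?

Fluorescence survives as a band when SufI enters a vesicle. Entry requires the glycolipid MPIase, which these extracts undersupply, so unsupplemented vesicles give essentially background even during translation. Therefore, first fuse in liposomes providing purified MPIase and diacylglycerol, each at 5% of final phospholipid.

SufI that enters these vesicles keeps its signal peptide, so the mature band misses it. It follows that:

Fraction transported = (all protected SufI − protected SufI in a no-TatABC control) / total SufI synthesized.

Apply this to equal portions of the supplemented reactions, counting the precursor band.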